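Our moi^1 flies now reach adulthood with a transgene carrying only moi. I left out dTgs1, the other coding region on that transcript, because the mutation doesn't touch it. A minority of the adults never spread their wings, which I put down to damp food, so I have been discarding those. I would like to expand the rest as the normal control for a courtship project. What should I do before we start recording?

Living flies with unexpanded wings are what you can get when a rescue fixes one of two shortages. Although moi^1 is assigned to moi, it also roughly halves dTgs1, which comes from the same message. Your transgene restores survival and leaves that deficit. Even the normal-looking flies may be impaired.

Remake the stock with a tubulin-driven genomic fragment containing both genes intact in their native arrangement. A catalytically dead dTgs1 will not do.

Then blot replicate larval samples from wild type, unrescued mutants and both rescues, collected before the mutants die. Express dTgs1 relative to a loading control and divide by the wild-type ratio. A low value in your current stock that recovers in the new one confirms the shortage.

Count wing defects among all emerging adults before discarding any, and check larval contractions. Test dosage separately with zero, one and two copies in wild type, controlling for insertion site.

Finally, compare courtship with wild type of the same background. Recovery of that behavior has not been established, so it needs its own check.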